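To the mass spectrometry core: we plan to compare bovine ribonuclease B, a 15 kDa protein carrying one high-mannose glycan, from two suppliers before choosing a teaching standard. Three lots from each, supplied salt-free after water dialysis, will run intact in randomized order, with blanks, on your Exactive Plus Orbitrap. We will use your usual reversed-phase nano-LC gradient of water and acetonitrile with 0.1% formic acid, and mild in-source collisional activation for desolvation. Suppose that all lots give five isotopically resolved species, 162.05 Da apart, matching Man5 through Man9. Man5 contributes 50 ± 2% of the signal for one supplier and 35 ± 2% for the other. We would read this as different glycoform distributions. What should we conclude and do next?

The reported percentage is the Man5 signal divided by the summed signal of five species. To contribute, each glycoform must elute, ionize, survive desolvation and be assigned the correct mass. A false supplier difference requires one of those steps to treat the two products differently.

Fragmentation is the most relevant candidate. Collisional activation can strip mannose residues, and each loss of 162.05 Da turns one glycoform into an exact mimic of the next, which isotopic resolution cannot expose. However, the activation is mild, the energy is spread over a 15 kDa protein, and both products experience identical settings. Slight stripping could bias both profiles, but identical starting mixtures would still give matching results. It does not plausibly create a fifteen-point gap.

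Unequal ionization or recovery fails for a similar reason. The species share one polypeptide and differ only in neutral sugars, so their responses should be close, and any residual bias applies to both suppliers. A formulation difference could break that symmetry by altering charging or adduct formation, but the material is dialysed and salt-free, and reversed-phase chromatography cleans it further. Common sodium, phosphate and sulfate adducts also do not match the observed spacing.

Glycation would add the same mass as mannose, but it would require substantial exposure to a reducing sugar. Nothing stated suggests that, and the ladder ends at Man9 in every lot, whereas appreciable glycation should extend it. The five species also match the known composition of ribonuclease B. Randomized order and blanks address drift and carryover, while three lots per supplier show that the gap is much larger than lot-to-lot scatter.

The proposed reading therefore stands with high confidence. The suppliers' products have different glycoform distributions, with Man5 making up about half of the signal in one and about a third in the other. The comparison should proceed as planned, with values reported as relative signal abundances, and no further experiment is needed. Both products show all five species with similar consistency, so the teaching standard can be chosen on price, availability and the profile preferred for the class.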